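A hasty reader takes T cells that don't multiply against a tumour to be incapable of killing it. Some kill it perfectly well. Division may need extra stimulation that tumour cells scarcely provide, so a proliferation screen discards useful receptors.

Similarly, mouse tumour cells can admit a cancer-treating adenovirus without lighting up its fluorescent reporter, because infection stalls after the earliest genes. Both screens demand something beyond the event being sought.

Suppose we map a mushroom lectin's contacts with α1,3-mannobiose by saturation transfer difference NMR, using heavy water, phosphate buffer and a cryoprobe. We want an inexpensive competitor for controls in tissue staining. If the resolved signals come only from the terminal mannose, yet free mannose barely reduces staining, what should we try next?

The competitor was chosen by eliminating whatever an indirect readout missed, which tends to undercount participants.

| Case | Event sought | Further demand |
|---|---|---|
| T cells | Tumour recognition | Division |
| Tumour cells | Viral entry | Later gene expression |
| Lectin | Sugar contact | A resolved, nonexchangeable proton near protein protons |

The inner mannose might bind through hydroxyl groups while its readable protons stay quiet. Our competitor would then be one sugar short, although for this lectin that is only a suspicion.

Seeing just the terminal residue doesn't prove it sufficient. Unlike the cell screens, this one can keep its readout and change its ligands. Run the parent, α1,6-mannobiose and methyl α-mannoside, each at 2 mM with 25–50 µM lectin. Binding by the parent alone implicates the neighbour and linkage. Failure of the glycoside alone suggests extra contacts that tolerate either linkage. In either event, try the parent disaccharide as the competitor.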